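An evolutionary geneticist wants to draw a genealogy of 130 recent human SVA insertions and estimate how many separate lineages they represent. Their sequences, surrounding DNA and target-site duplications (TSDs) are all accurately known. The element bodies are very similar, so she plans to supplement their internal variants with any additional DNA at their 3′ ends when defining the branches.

The grouping rule follows from writing a parent locus as element, tail, D, F, where D is its downstream TSD and F is the flank. A readthrough copy inherits some initial stretch of D followed by F, inside its own new duplication.

Let that stretch shrink to D alone. It may now span only about 9 bp, yet it still records descent, and a 30 bp minimum would sever the link. Its predicted position supplies the test: align the entire insertion to parents with compatible variants, and require the added bases to match at D, immediately beyond the tail. Testing N parents over k bases gives roughly N/4^k coincidences. Check unrelated flanks as well, because A-rich sequence exceeds this estimate.

Now let a longer stretch be copied into m reference sites. It has m + 1 matches, so a uniqueness filter would dissolve whole families. Copies generally acquire trailing poly(A) and lie with an SVA between paired TSDs. Subtract hits showing either feature to recover the origin.

Join insertions whose origins agree, flag branches resting on short matches, and leave unmatched segments unresolved instead of counting them as new lineages.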